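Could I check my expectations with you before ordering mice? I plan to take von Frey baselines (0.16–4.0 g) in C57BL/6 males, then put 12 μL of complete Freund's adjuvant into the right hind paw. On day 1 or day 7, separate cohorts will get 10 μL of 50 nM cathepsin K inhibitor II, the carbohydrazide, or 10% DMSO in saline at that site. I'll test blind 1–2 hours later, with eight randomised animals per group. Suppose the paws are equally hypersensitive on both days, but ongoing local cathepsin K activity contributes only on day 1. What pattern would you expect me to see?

Starting with the adjuvant, it should take withdrawal thresholds from roughly a gram or more down to a few tenths of a gram or less, and on your assumption both cohorts begin equally sensitive. The inhibitor goes straight into the affected tissue, and 1–2 hours is a reasonable window for interrupting something that depends on continuing enzyme activity. It need not reduce the swelling to do that.

I do wonder whether the compound could simply dull touch, which would also raise thresholds. But 10 μL at 50 nM is only half a picomole, and it will be diluted further in a swollen paw. That concentration makes sense for a potent protease inhibitor, whereas local anaesthetics are injected at millimolar concentrations, roughly a hundred thousand times higher or more. Numbing would require an extraordinarily potent second action that there is no reason to expect. It should also appear on day 7, when the same dose enters an equally sensitive paw, so it would not explain relief confined to day 1. I wouldn't add animals for that.

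That leaves the enzyme's contribution to set the pattern. Where its activity helps sustain hypersensitivity, blocking it should help, though probably incompletely, because prostaglandins, cytokines and other mediators are still present. Where it no longer contributes, blocking it has nothing to reverse. Eight mice per group, tested blind, is reasonable for a sizeable effect, and the treatment-by-day interaction is the comparison that tests your idea.

So on day 1, I would expect inhibitor-treated mice to have higher thresholds than vehicle-treated mice, recovering partway towards baseline. On day 7, I would expect both groups to remain hypersensitive, with similarly low thresholds.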